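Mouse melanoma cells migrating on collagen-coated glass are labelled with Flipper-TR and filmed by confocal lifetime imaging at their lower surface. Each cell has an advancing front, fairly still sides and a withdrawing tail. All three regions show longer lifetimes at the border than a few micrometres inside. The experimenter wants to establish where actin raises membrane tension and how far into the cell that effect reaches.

**1. Do the borders show that actin tenses the whole perimeter?**

No. On glass, adhered membrane reads about 0.25 ns shorter than free membrane, possibly because lipid packing differs. At the outline, the slice also collects unattached membrane curving upward. This best explains a 1–2 µm high-lifetime rim that survives actin arrest. Subtracting interior from edge counts that rim as protrusive tension, even at the tail.

**2. How should the actin-driven part be measured?**

First, image the bottom plane over time and another plane about 3 µm higher. Segment the upper plasma membrane to measure the top-bottom difference.

Second, classify sectors as advancing above +0.2 µm/min, retracting below −0.2 µm/min, and quiet in between.

Third, bin lifetime by distance d from the outline, reaching at least 10 µm where possible. At 5 µm, a protrusion's gradient has not ended.

Fourth, obtain the essential baseline by repeating this in cells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Match shapes, ideally using micropatterns, on which this subtraction was established. The rim ends where the arrested profile flattens.

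Fifth, calculate Δτ(d) = τ_untreated(d) − τ_arrested(d).

Finally, compare slopes and absolute lifetimes beyond the rim. If no matched control exists, omit the outer 2 µm from the fits.

**3. What would support actin-driven tension at the front?**

The front should show a roughly linear decline over about 10 µm. The tail should drop to a plateau, averaging roughly 0.15–0.3 ns below protrusions. Still sides should show mainly the rim, although this is an inference, and ruffling sides can sustain longer gradients.

Arrest should erase the long slope while preserving the rim and the top-bottom difference. Inhibiting Arp2/3 with 85 µM CK-666 should lower lifetime and weaken the gradient. Expect weaker gradients in slow cells, and calibrate this cell type before reporting tension, since lipid composition also affects lifetime.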